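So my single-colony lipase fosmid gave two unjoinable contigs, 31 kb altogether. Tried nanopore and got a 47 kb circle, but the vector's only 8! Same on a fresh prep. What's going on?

Your 47 kb circle is very likely correct, and probably holds two inserts and two vector copies. Assuming the 31 kb excludes vector, adding two 8 kb backbones gives exactly 47. Ligation can join vector, insert A, vector and insert B into one circle small enough for lambda packaging. Short-read assembly collapses the identical backbones, and vector removal leaves two unjoinable contigs.

Align the vector and both old contigs to the circle with BLASTn or minimap2. Look for two full backbones separating the contigs, and require nanopore reads spanning each backbone into unique sequence on both sides. The original reads, untrimmed for vector, should show all four contig ends adjoining vector.

If the backbone occurs only once, you have a 39 kb insert and the first assembly missed about 8 kb. Map the original reads onto the circle to see why:

1. A repeat broke the short-read assembly. Duplicated genes or insertion sequences can collapse or end up in small, discarded contigs. The missing region will have reads, often mapping ambiguously, and a dot plot of the circle against itself will show the repeats. Nanopore reads spanning them resolve this.

2. The region sequenced poorly. Extreme GC content can leave holes in Illumina libraries, so you'd see coverage fall to almost nothing there while nanopore coverage continues. Use the nanopore sequence across the gap.

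3. Filtering removed real insert. Host or vector screening can discard sequence resembling E. coli or the backbone. The raw reads will cover the region normally, and reassembling without that filter should recover it.

If your 31 kb included vector, the same comparisons apply, with about 16 kb to account for.

For independent confirmation, digest with an enzyme that cuts once per backbone and nowhere else. Two backbones give two fragments totaling 47 kb, while one gives a single fragment. If those are too large to resolve, choose an enzyme giving five to ten bands that distinguish the structures. If the pattern matches, take the circle as your reference, polish it with the short reads, trim the vector and annotate.

With two inserts, annotate and classify each separately, since they may come from different organisms and their edge genes may be truncated. Either could carry your lipase, so subclone the candidate to confirm activity. With one, look through the recovered region carefully, as your lipase or its foldase could be there. Check any apparent frameshift by Sanger before designing expression constructs.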